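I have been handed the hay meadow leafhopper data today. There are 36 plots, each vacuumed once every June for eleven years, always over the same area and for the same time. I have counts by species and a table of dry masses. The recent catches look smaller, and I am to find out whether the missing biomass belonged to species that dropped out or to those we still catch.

First I need a noise baseline from inside each June catch. For N leafhoppers, I'll draw k from a Poisson distribution with mean N/2, redrawing if a half would be empty, and put k random individuals in A and the others in B.

Partitioning A against B, in both directions, tells me how much biomass looks lost, gained or changed among shared species when zero years have passed. I could have shuffled two pooled years, but keeping their totals would carry the shrinking catch into the baseline, and I would subtract the very thing I'm after.

My comparisons between years must then use those same halves, A with A and B with B. Halves overlook more species than full catches do, so everything stays in milligrams per half-sample. I'll regress each component on years elapsed, including the zero point, with random effects for plot and both years. For intervals, I'll refit on 1,000 random subsets that use no plot-year twice.

There is little evidence yet that halves mimic real replicates, particularly for clumped insects. I'll ask whether any plots were vacuumed in duplicate so that I can check.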